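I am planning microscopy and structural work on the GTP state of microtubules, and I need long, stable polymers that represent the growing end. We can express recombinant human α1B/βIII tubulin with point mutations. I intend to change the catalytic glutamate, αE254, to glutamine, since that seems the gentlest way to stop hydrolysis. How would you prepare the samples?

Express αE254N too, and let it supply most of the tubulin. Although glutamine is the gentlest change, pure αE254Q assembles and nucleates too quickly, grows curved, and probably understates cap expansion twofold.

Begin at 20% Q and 80% N, with 10 µM total tubulin and 1 mM GTP. Adjust Q within 5–30% until seeded plus ends grow at wild-type speed, stay straight and bind EB3 evenly. Then compare properties you did not tune, including nucleation, stiffness and protofilament number, with wild type before relying on the mimic.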